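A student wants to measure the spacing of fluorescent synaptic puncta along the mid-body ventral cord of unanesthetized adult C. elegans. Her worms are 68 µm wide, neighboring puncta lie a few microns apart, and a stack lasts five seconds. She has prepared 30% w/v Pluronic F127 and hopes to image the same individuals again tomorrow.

**1. Will the gel hold her worms, perhaps with gentle pressure?**

It will not. An uncompressed adult travels around 120 µm during one stack. With 40 µm spacers, it still travels around 25 µm, passing several puncta spacings. The gel's resistance must be combined with strong friction from the glass.

**2. How should she build the mount?**

She should choose beads so that 1 − (bead diameter / worm diameter) is 0.5–0.6. Here, 30 µm polystyrene beads give 0.56 and should limit movement to 1–2 µm. She suspends them in cold gel, spreads it on a coverslip and around worms in 10 µL of buffer, and presses down to a single bead layer within two minutes. Once it sets at room temperature, she images, then frees the worms with buffer. Sessions of up to ten minutes are well tolerated.

**3. What should she verify?**

Not every lab gets the same result, so she should follow a landmark in several animals every five seconds. Shifts of tens of microns suggest too wide a gap. Internal shifts of a few microns are expected and may need registration.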